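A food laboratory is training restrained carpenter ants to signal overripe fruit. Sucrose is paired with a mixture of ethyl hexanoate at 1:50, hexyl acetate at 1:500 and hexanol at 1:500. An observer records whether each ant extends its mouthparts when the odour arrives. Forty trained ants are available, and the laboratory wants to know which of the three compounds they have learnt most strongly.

**1. The usual test presents each compound at its training concentration. What is its flaw?**

Even a poorly learnt compound can trigger extension when concentrated. Because the score cannot exceed "yes", unequal memories may produce equal response rates.

**2. Which concentration is most likely to separate the compounds, and how should it be tested?**

Divide the weakest training concentration by ten, giving 1:5000 for all three. Present them unrewarded in random order, then repeat at 1:500 and 1:50, inserting briefly rewarded mixture trials to limit extinction. Among ants still responding to the mixture, apply Cochran's Q, then compare each stimulus with the mixture by McNemar's test at 0.05/9. Report proportions and exclusions. The best-learnt compound should retain the most responders at 1:5000.

**3. What must be checked beforehand?**

Other ants must be able to learn and discriminate each compound at 1:5000, which rules out detection failure. The tenfold guideline has only slim support, from honeybees, so it also needs a pilot. Uniformly high responses call for more dilution, and uniformly absent responses for less.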